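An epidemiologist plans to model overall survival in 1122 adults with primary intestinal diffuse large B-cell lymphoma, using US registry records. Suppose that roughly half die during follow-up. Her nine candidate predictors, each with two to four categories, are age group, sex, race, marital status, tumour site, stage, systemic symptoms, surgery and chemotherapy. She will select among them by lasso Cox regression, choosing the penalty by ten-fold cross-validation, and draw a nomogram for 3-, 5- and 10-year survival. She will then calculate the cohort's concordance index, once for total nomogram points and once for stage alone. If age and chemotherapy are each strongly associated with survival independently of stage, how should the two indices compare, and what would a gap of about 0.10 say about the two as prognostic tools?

The nomogram should have the higher concordance index. Stage sorts patients into a few groups and cannot distinguish anyone within them, whereas age and chemotherapy add strong, independent information. A gap of 0.10, such as 0.68 against 0.58, means that the nomogram correctly identifies who dies first in about ten more of every hundred comparable pairs, with ties given half credit.

The model is selected, fitted and scored on the same patients, so could that advantage come from fitting noise? This would require few deaths relative to the number of coefficients. Here there are about 560 deaths for 9 to 27 coefficients, giving at least 20 deaths per coefficient and probably nearer 30. The candidate list is short, the penalty is cross-validated, and strong predictors such as age would be selected in almost any resample. As a rough estimate, the index will be optimistic by 0.01, perhaps 0.02, while the index for stage will have almost no optimism. Correction would therefore leave a gap of around 0.08 to 0.09.

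The straightforward reading holds. A gap of about 0.10 is much too large to attribute to overfitting in this cohort, and the nomogram is substantially better than stage alone at ranking patients like these by their risk of death.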